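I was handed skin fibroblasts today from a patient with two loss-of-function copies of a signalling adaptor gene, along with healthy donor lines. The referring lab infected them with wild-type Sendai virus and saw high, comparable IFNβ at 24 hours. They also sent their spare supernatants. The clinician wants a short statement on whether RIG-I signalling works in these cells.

What does that result buy me? It argues against losing something as central as MAVS. It leaves a partial defect open, because this virus can draw normal interferon from cells missing a real contributor. A large signal doesn't prove that the assay would notice.

So my main job is to change the trigger. I'll put established C- or V-deficient Sendai next to wild type, keeping dose and timing equal. I also want Newcastle disease virus, which is unrelated as a stimulus, and transfected in vitro-transcribed double-stranded RNA, where no viral antagonist can interfere. Transfected long poly I:C will cover MDA5.

The spare supernatants can go on an IL-6 plate tomorrow, and new samples will get IL-6, IFNα and IFNβ. If IL-6 is down, I'll confirm with IκBα transcripts. NF-κB needs its own verdict.

Would an IRF3 dimer gel cover the rest? No, it could be normal with IRF7 impaired. In mice I'd follow the non-α4 IFNα transcripts, but human subtype names don't correspond, so I need IRF7-dependent human ones. I'll sample early and measure secretion too, since the RNA difference might flip by 24 hours. Resting fibroblasts have hardly any IRF7, so I'll express equal amounts in all lines. It degrades after stimulation, which makes my measure phospho-IRF7 at each time divided by total IRF7 at time zero.

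Donors vary, so any deficit must be corrected by restoring the adaptor under the stimulus that showed it. I'll also see whether virus replicates more in the patient's cells. Several rescued deficits would indicate a contribution, with remaining interferon suggesting another route. If everything is normal, I'll say the adaptor appears dispensable in fibroblasts, possibly through redundancy.

I'm extrapolating from thin evidence on one mouse adaptor and may find nothing. Today's statement will say that IFNβ was preserved under the conditions tested and that a partial defect has not been excluded.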